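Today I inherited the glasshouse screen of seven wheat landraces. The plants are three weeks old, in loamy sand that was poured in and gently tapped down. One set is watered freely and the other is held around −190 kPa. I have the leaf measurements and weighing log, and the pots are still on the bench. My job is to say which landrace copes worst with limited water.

Loamy sand at −190 kPa could be near 1 MPa in penetration resistance, against about 0.3 when wet, despite the gentle packing. Since 0.75 MPa curbs wheat leaves and tillers with water plentiful, I might mainly be ranking responses to hard soil.

I will probe both sets with a penetrometer, then grow the landraces in wet sand with and without a surface load giving 0.75 MPa. If proportional leaf shortening ranks them similarly, impedance is the likely cause. For now, I can only claim sensitivity to soil drying.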